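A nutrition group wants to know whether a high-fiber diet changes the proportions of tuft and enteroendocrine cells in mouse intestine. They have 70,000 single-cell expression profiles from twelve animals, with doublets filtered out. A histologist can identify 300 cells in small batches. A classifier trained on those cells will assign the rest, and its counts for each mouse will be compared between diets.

Each observed count is the true count, minus missed cells, plus false assignments. For scarce types, those errors can swamp a diet effect, so the comparison depends on well-chosen training labels.

Ambiguous predictions can come from mixed droplets or from real cells the model has yet to learn. Filtering addresses the former, so pursue the latter. From each unlabeled cell's class probabilities, calculate H = −Σ p log₂ p, label the ten highest, retrain, and repeat before counting. Retreating to around the 75th percentile skips those cells and can be expected to classify worse than random labeling.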